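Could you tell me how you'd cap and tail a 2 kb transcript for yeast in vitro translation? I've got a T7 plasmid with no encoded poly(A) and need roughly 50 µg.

I'd transcribe it uncapped, then cap with vaccinia capping enzyme and tail with E. coli poly(A) polymerase. Cap 0 is all yeast needs.

1. Linearise downstream of the 3′ UTR, leaving a blunt end or 5′ overhang, and purify.
2. Transcribe 1 µg in a 20 µL high-yield T7 reaction for two hours at 37 °C. Treat with DNase and precipitate with LiCl. Expect around 100 µg.
3. Take 80 µg to allow for losses, heat at 65 °C for five minutes and chill. Cap for 30 to 60 minutes at 37 °C with 0.5 mM GTP and 0.1 mM fresh SAM, scaling the enzyme as supplied, then clean up.
4. Tail with 1 mM ATP for about 30 minutes at 37 °C, aiming for 50 to 150 residues. Pilot a few micrograms first, as length varies.
5. Purify and run beside untailed RNA on a denaturing gel, looking for a small upward shift. Store aliquots at −80 °C.

If you'll make it repeatedly, amplify the template with a reverse primer carrying 50 to 60 Ts, which gives a consistent tail and removes step 4. Cotranscriptional ARCA at 4:1 over GTP also saves a step, but lowers yield and caps only about 80%, so allow three or four reactions.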